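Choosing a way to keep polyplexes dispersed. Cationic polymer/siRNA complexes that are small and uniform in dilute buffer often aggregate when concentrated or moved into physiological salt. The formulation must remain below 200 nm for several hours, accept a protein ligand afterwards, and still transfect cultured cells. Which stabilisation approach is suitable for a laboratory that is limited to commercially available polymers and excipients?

Steric stabilisation with PEG is the most suitable approach, because it keeps working when salt screens charge repulsion. Buy PEG-grafted branched PEI, or react 25 kDa PEI with NHS-PEG, aiming for roughly five to ten 5 kDa chains per polymer. Include some azide-terminated PEG so that a DBCO-labelled protein can be attached after complexation.

Form the complexes by rapid mixing in 10 to 20 mM HEPES with 5% glucose, starting at N/P 8 to 10. Heavy PEGylation reduces uptake and endosomal escape, so compare blends containing 25, 50 and 100% PEGylated polymer and keep the lowest that stays dispersed.

The alternatives suit particular needs:

- An anionic coat such as hyaluronic acid avoids polymer modification and provides carboxyls for coupling, but it binds CD44 and an excess can displace siRNA.
- Poloxamer or polysorbate is convenient for adsorbing a ligand onto solid nanoparticles, although salt protection is less dependable. With siRNA polyplexes, avoid polysorbate 80, which can abolish uptake while size and charge look normal, and test any other surfactant's effect on uptake before adding the ligand.
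- Trehalose at 5 to 10% helps when concentrating by freeze-drying, but does not protect against salt.

Check size in the actual medium at 37 °C over four hours, then repeat both sizing and knockdown after ligand attachment, since good DLS results do not guarantee delivery.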